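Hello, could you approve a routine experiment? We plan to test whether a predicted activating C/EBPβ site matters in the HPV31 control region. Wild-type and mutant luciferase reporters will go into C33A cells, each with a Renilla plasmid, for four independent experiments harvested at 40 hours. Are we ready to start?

Most people would worry about uneven transfection, but your Renilla plasmid covers that.

What concerns me is that one long-cultured line is standing in for normal tissue. Stocks lose functions unrelated to the reasons we keep them, and anything depending on those functions then appears not to work. An antiviral, for example, can protect normal cells yet fail in mice without interferon receptors, possibly because it needs the missing pathway. If C33A lacks something your site needs, you could wrongly declare the site inactive.

There are grounds for suspecting this. With HPV18 and HPV33, mutating activating C/EBPβ sites can have almost no effect in C33A, against roughly a fourfold drop in HeLa. C33A's deficiency in the chromatin remodellers BRM and BRG1 is a possible reason. Other groups' results vary, and HPV31 may differ, so check first.

Run both plasmids in C33A and HeLa, adding primary keratinocytes if you can. Include a known activating-site HPV18 mutant with its wild type. Don't rely on C/EBPβ overexpression, which can stimulate papillomavirus promoters even in C33A. Trust a null only in cells where the control mutation reduces the signal.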